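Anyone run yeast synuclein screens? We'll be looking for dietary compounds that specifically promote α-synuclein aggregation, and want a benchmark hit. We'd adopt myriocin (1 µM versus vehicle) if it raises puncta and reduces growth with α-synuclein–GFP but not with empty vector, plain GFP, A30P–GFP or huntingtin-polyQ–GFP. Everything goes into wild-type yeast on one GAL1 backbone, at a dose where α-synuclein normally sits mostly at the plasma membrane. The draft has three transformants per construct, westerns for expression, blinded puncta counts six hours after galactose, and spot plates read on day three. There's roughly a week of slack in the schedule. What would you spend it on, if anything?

Myriocin inhibits serine palmitoyltransferase, lowering sphingolipid synthesis and disturbing both plasma membrane composition and vesicle traffic. At the chosen expression level, α-synuclein is mostly a membrane-bound protein, and its puncta in yeast can be clusters of vesicles coated with it. More puncta could therefore mean that its membranes have moved or accumulated, with no increase in aggregation. Poorer growth could likewise come from two stresses converging on trafficking.

The controls deal well with other explanations. Empty vector and plain GFP expose general drug toxicity and tag effects, westerns catch altered GAL1 expression, and independent transformants with blinded counts cover clonal and scoring artefacts. PolyQ tests for a general disturbance of protein quality control. None of these constructs, however, sits on the plasma membrane. A30P seems the closest comparison, but it binds membranes poorly and is largely cytosolic in yeast, so it would also escape a membrane effect.

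Myriocin could consequently pass every adoption criterion without specifically promoting aggregation. That risk matters for a dietary library, where lipids and amphipathic compounds could produce the same pattern, and the benchmark would tune the screen towards them. More replicates would not separate the two readings.

The missing comparison is an unrelated, non-aggregating protein that shares the location. A GFP fusion bound peripherally to the plasma membrane through an amphipathic helix, on the same backbone and at similar expression, can go through the same imaging and spotting. If it also forms puncta or sensitises cells, myriocin fails on specificity. Since no such reporter matches synuclein's lipid preferences exactly, a negative result needs direct support, which the planned westerns can supply if six-hour lysates are separated into soluble and insoluble fractions using detergent strong enough to dissolve that reporter's membranes.

Spend the week on the membrane-bound control and that fractionation. Adopt myriocin if it meets the original criteria, spares the new control and increases the insoluble share of α-synuclein. Otherwise, treat it as unproven for aggregation and choose another benchmark.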